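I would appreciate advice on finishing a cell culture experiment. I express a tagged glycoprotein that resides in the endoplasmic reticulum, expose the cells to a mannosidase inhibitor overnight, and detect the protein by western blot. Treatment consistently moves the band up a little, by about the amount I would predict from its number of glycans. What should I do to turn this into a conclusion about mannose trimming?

First find out whether the difference survives removal of the glycans. Agreement with your prediction is weak evidence, because a retained signal sequence adds about 2–4 kDa, overlapping the mass of several untrimmed glycans' extra mannoses. EDEM1, whose signal sequence comes off slowly, can still migrate behind its control when deglycosylated after prolonged kifunensine. Delayed cleavage has not been established as the cause, and the effect may not extend beyond overexpression and long, high-dose treatment.

1. Look up how efficiently your protein's signal sequence is cleaved. Efficient cleavage leaves mannose as the leading explanation.
2. Prepare four denatured samples: control and treated, each with and without PNGase F. Load them on one gel with the digests next to each other, and make sure digestion is complete.
3. If digestion abolishes the separation, attribute it to N-glycans. Otherwise, subtract the remaining separation from the original to approximate their share.
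4. Pursue any remainder by carbonate extraction of microsomes to test anchoring, with a separate Triton X-100 solubility check for aggregates. Claim signal retention only with direct evidence, such as N-terminal mass spectrometry.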